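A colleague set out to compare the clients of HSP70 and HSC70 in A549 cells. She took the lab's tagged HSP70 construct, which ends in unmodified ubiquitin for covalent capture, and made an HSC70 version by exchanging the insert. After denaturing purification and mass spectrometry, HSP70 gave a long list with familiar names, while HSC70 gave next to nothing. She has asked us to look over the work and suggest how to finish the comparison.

Most people would first lengthen the linker or knock down competing endogenous HSC70. Neither addresses the likeliest cause, which is lysine 48 of the fused ubiquitin. Wild-type ubiquitin can abolish HSC70's signal without noticeably harming HSP70's, so her successful bait does not vouch for the design. HSC70 helps deliver clients for degradation, and K48-linked chains probably take the fusion and its captives to the proteasome. We recommend the following.

1. Rebuild both baits with K48R ubiquitin. This matters more than everything below. Changing HSC70 alone would confound the chaperone with the ubiquitin variant.
2. Derive a matched ΔGG control from each by removing ubiquitin's last two glycines, and add a ubiquitin-only control.
3. Blot before scaling up. Each active bait should form a conjugate ladder that its ΔGG counterpart lacks.
4. Isolate about twelve active and twelve ΔGG samples per bait under denaturing conditions. Halving the replication may forfeit most of the hits.
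5. Normalize to recovered bait and fill missing values from the lowest 5% of intensities. Divide mean active intensity by mean ΔGG intensity to get enrichment. Shuffle the labels 1,000 times for p-values, and apply a 5% false discovery rate.
6. Discard ubiquitin-only hits, and rank the rest by recurrence across independent experiments, since half or more may not appear every time. HOP, HIP and HSP90 should be present.
7. Repeat with a substrate-binding mutant, such as HSC70 V438F. Partners that disappear are likely clients, whereas major co-chaperones should stay.

The degradation explanation has not been demonstrated directly, and other cell lines may behave differently. She could probe it by blotting both ubiquitin variants with and without a short proteasome block, although that diagnostic is untested. Meanwhile, she should draw no conclusions about HSC70's clientele from her present list.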